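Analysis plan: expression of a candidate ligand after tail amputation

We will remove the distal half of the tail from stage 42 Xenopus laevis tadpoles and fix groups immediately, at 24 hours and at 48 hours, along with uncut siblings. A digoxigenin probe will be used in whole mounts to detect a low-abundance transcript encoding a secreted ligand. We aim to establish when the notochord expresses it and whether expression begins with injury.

Staining conditions will be established on the healed tails. Reagents readily enter a newly cut notochord, but wound epithelium covers it within a day. A protocol suited to fresh stumps could therefore make steady expression look like a brief pulse, even with identical handling.

The 24- and 48-hour groups will receive 15 minutes of proteinase K, 10-minute washes in PBS with 0.2% Tween, and about 24 hours in BM Purple with levamisole. A pilot beginning at 10 µg/mL enzyme and room temperature will identify conditions that reveal the notochord while sparing the wound epithelium and blastema. Development will be shortened if matched sense controls darken. Fresh stumps will serve as positive controls under both routine and extended conditions.

Uncut siblings will have their tails opened after fixation, so antisense-specific signal will indicate expression before injury.

We will score detection without treating intensity as abundance, since these timings have only qualitative support and may not equalize access. Any apparent onset or loss will require confirmation by hybridization on sections.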